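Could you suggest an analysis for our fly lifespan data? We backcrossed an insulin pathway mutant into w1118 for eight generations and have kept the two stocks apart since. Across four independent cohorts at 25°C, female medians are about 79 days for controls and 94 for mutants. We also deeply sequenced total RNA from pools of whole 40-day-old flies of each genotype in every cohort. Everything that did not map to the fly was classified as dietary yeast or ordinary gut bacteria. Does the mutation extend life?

A lifespan difference between separately kept stocks reflects both their genes and whatever infections each carries. Symptomless viruses, especially Nora virus, are common and can persist through backcrossing. An infected control can make an ordinary mutant look roughly 30–60% longer-lived, although that estimate rests on limited evidence. Untested stocks therefore need RT-qPCR screening, and a control median of 45–60 days is no reassurance. A positive result means bleaching embryos from all lines, restoring bacteria without feces from untested flies, and retesting.

Your sequencing has already answered this question. Nora, Drosophila A, C, and sigma viruses all have RNA genomes, so an established infection would have appeared among the reads that did not map to the fly. You sampled both genotypes in every cohort, at an age when Nora is readily detected, and found only yeast and gut bacteria. Your controls also fall within the 70–90 days that healthy wild types can reach. Go ahead with the usual analysis.

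1. Plot survival by genotype and cohort, censoring escapes and accidental deaths.
2. Calculate one median for each genotype in each cohort. Treating every fly as independent can turn a vial effect into an apparent genotype effect.
3. Analyze those eight medians by ANOVA, with genotype as the factor and cohort as a block. Correct for multiple comparisons if you add males or other lines.
4. Report both absolute lifespans and the difference, about 15 days or 19%, with its confidence interval.
5. If the difference holds, test a genetic rescue or an independent allele.

There is no need to clean the stocks and repeat these cohorts. Put that effort into the last step, which is what will tie the extra days to your gene.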